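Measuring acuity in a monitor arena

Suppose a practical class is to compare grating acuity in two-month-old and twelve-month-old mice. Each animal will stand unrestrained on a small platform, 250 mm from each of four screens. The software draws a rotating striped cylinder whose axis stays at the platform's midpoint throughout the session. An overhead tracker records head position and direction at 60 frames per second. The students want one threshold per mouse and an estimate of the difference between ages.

Begin by asking whether the animal's movements can move the image. When a virtual cylinder recenters rapidly on the tracked head, mice appear agitated, and their reactions sometimes set off further shifts. Such systems call for deliberately slowed recentering. Here, however, the axis stays at the platform's midpoint. Neither a real jerk nor a tracking error can displace it, so the standard procedure applies.

1. Calibrate the screens, and use the same luminance, contrast and rotation speed for both ages.
2. Let each mouse settle on the platform in front of uniform gray screens.
3. Present a range of spatial frequencies in shuffled order, repeating each in both directions. Include stationary gratings to show how often spontaneous movement would be mistaken for following.
4. Check the tracks against the video. Exclude grooming, rearing and lost tracking by rules set beforehand.
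5. Smooth the head angles only enough to suppress tracker noise. They never reach the display, and heavier smoothing would blur brief following movements.
6. At each frequency, compare the time spent turning with the stripes against the time spent turning the opposite way.
7. Fit the falling side of each animal's response curve, and read off the frequency at which it crosses a criterion chosen in advance.
8. Check the geometry. When the head strays from the axis, the fractional error in spatial frequency is up to roughly the offset divided by the screen distance. An offset of 15 mm gives about 6% in this arena. Report typical offsets for both ages so that readers can judge any small difference in threshold.

Run the stimulus as designed, with no added slowing, and report the age difference with a confidence interval, counting each mouse once.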